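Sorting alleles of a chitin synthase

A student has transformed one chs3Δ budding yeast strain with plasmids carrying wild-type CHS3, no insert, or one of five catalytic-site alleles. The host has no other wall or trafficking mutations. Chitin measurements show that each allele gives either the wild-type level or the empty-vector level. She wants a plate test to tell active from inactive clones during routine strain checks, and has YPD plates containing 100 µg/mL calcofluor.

Most people would spot the clones on those plates, and that is the right choice here. High-dose YPD misleads when different trafficking mutants are compared for modest chitin restoration, because their other defects can cause sensitivity. Such work calls for neutral-buffered synthetic complete medium with about 50 µg/mL dye. These clones, however, share one host and differ strongly in chitin. Spot tenfold dilutions with and without dye, include both plasmid controls, and read after two to three days at 30°C. Active alleles prevent growth on the dye, while inactive alleles permit it.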